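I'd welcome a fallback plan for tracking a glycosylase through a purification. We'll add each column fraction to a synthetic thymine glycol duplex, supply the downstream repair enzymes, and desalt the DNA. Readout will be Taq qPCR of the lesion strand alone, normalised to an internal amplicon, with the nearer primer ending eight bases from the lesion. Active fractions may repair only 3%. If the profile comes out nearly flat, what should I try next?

Salt from the gradient carrying into the PCR would be most people's suspect, but you're desalting the DNA first.

I would look at how the assay says no. It needs a polymerase to give up at a damaged base, and if even a small proportion continue, their lesion-free products soon dominate the reaction. Every negative then has a signal, on which weak positives are barely a ripple.

Taq crosses thymine glycol readily enough that your empty fractions should read around 6%, and your peak about 9%. That's roughly half a cycle. You might decide that the activity had smeared across the column or died, and discard the tubes containing it.

So redesign the nearer primer before repeating the purification. Let it cover the lesion with an A, and add exactly one more matched nucleotide at its 3′ end. Stopping just short of the glycol, or directly opposite, discriminates less well. Going one past gives some five to six cycles between damaged and intact templates, for a baseline as low as 2%. The reason is unproven, although the lesion could plausibly distort that last pair. Keep to non-proofreading Taq, because only about one cycle survives with a proofreading polymerase.

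As sequence may shift the optimum, check endings from −1 to +2 against pure damaged and undamaged DNA. For more room, begin with ten cycles stepping from 64 to 60 °C and follow with thirty at 60 °C, which should lower the baseline to about 1%. When a 3% standard is clearly distinguishable from untreated substrate, re-assay the DNA saved from each fraction.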